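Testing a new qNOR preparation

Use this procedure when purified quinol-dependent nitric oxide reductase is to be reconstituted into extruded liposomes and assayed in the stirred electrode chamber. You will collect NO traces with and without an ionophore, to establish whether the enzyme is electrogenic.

1. Assay each ionophore at working strength in detergent, with untreated and solvent controls, and keep one that leaves activity unchanged. Limited data show valinomycin slowing one qNOR there, while CCCP doesn't. For that enzyme, 10 µM CCCP alone works.

2. Never adjust liposome results by the detergent loss, which could inflate them. Both ionophores stimulate that qNOR similarly in liposomes, so inhibition there remains unproven.

3. Run separate coupled and uncoupled traces until no NO remains. Divide uncoupled by coupled slope at your peak-rate concentration, about 5 µM for that qNOR. Early slopes at high NO understate the ratio, because inhibition is clear only after uncoupling.

4. Exclude donor-made gradients with a second donor system. Confirm that non-electrogenic cytochrome c-dependent reductase liposomes show no stimulation with a shared donor at similar turnover.

5. Measure a co-reconstituted aa3-type oxidase's ratio with oxygen, since leaks can mimic a negative. Divide the NO ratio by it when comparing batches.

6. Record a reproducible, controlled ratio above 1 as supporting electrogenicity, without inferring pumping.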